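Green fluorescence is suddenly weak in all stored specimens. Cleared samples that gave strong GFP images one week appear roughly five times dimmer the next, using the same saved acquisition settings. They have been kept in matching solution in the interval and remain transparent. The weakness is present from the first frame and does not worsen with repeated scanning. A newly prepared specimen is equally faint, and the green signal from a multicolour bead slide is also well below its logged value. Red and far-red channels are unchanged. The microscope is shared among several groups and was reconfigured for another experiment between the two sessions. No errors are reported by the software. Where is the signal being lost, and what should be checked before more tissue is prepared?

The signal is almost certainly being lost in the microscope's green channel. The dim beads rule out tissue preparation, and normal red channels argue against shared optics. Saved settings do not restore manually changed parts.

Check these in order, reimaging the beads after each change:

1. A wrong emission filter or dichroic is likeliest. Ask the other group what they moved, compare the installed parts with the software labels, and look for a leftover splitter or half-seated cube. GFP needs a passband of about 500 to 550 nm.
2. The 488 nm excitation may be weak because of an added attenuator, altered AOTF calibration or disturbed fibre coupling. Remove any stray attenuator and leave realignment to facility staff.
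3. If green has its own detector or pinhole, check its gain, mode and alignment.

The quickest way to separate these is to measure 488 nm power at the sample. A fivefold drop from the logged value points to excitation, while normal power points to detection. Without a meter, try another suitable filter or detector, as recovery implicates the one you bypassed.

If nothing turns up, request service and send the before and after bead images. Keep your specimens in the dark, since they are probably fine, and resume once the beads read within about 10 to 20% of their logged value. A bead image at the start of each session will catch any recurrence.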